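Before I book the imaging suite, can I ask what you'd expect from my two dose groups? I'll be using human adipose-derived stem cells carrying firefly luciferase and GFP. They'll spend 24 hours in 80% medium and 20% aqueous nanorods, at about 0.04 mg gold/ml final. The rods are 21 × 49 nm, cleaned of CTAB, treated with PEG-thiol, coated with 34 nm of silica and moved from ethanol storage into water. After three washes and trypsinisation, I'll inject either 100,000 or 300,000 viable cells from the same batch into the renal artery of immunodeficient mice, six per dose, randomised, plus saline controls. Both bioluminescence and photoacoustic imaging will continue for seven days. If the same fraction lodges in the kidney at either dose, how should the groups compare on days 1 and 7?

Let's ask what these methods rely on. Counting cells by luciferase works best with a uniform population that has similar enzyme levels, substrate supply and tissue depth. Our cells come from one batch and go to the same organ, so those conditions largely hold. These doses are also modest enough that we would not expect blocked vessels to dominate the comparison.

Could the gold change the cells? We have removed the CTAB and ethanol, enclosed the rods in silica and used a moderate gold concentration. A day at about 80% of normal osmolarity is usually tolerable, and we are dosing by viable count. More importantly, both groups carry the same load per cell. Any slowing of growth or differentiation would have to differ between doses to change our ratio, and we have little reason to expect that.

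Photoacoustic quantification assumes an absorber with a stable spectrum that stands out from blood. Bare rods crowded into endosomes can lose that property through plasmon coupling, but 34 nm shells keep our cores well apart. These short rods should peak at roughly 650–700 nm, so we should check their spectrum against the laser's range. Unlike luciferase, though, gold does not need a living cell. It can remain in debris or macrophages, so it reports retained label.

On day 1, we expect about three times the background-corrected kidney signal in the 300,000-cell group by both methods, provided the lower dose is above the photoacoustic detection limit. On day 7, we expect roughly the same ratio wherever signals remain measurable. Bioluminescence will probably have fallen steeply in both groups, since these cells usually survive poorly in the kidney, and the lower dose may reach background first. Photoacoustic signal may persist longer, so we should use the light to judge survival.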